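A water analyst may reasonably suppose that colonies appearing after a selective disinfectant treatment are the hardy mycobacteria it was meant to spare. But the treatment only thins their competitors. In microbe-rich water, those survivors can swamp the count and obscure the true differences between sites.

Similarly, fungal sequences totalled as "plant pathogens" in grass pots can be dominated by a species that probably attacks moss, and so say little about the grass. Each sum must be divided into its contributors before a comparison means anything.

**Worked case.**

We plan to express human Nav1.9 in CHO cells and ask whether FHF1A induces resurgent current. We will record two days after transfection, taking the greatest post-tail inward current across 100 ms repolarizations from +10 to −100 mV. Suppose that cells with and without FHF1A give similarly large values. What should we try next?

Before raising expression, consider how unselective that maximum is. In HEK293 cells, Nav1.9 generates a sustained current that builds over tens of milliseconds even without FHF, and is probably window current. If present in CHO cells, it could dominate both groups as competitors dominate a plate, and a real FHF effect would be dismissed. Colonies and sequences are sorted by identity, but these currents pass through the same channel and must be sorted by time.

FHF-mediated resurgence in HEK293 cells peaks roughly 2 ms after repolarization. Therefore overlay the normalized CHO traces near −85 mV and seek an early hump confined to FHF1A cells. If it appears, measure it after control tails subside, from about 4 ms, stopping before the slow growth. Normalize to peak transient current. Describe the late component separately and do not subtract it, which could erase the hump being sought.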